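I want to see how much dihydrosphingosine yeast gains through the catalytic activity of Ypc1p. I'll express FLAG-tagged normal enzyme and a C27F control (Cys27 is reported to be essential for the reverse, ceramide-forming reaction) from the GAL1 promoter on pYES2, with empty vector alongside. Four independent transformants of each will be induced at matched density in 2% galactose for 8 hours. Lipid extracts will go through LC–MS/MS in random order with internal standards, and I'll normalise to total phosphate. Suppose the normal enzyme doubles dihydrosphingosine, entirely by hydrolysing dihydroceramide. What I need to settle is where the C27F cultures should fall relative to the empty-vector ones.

The evidence for Cys27 concerns ceramide formation, whereas my readout depends on hydrolysis, so could C27F have lost one activity and kept the other? Ypc1p makes ceramide from a free fatty acid and a sphingoid base, without acyl-CoA. That is the hydrolysis reaction run backwards, through the same active site and transition state. An enzyme cannot shift the equilibrium, so a mutation that destroys catalytic efficiency in one direction should destroy it in the other for the same substrates. To keep substantial hydrolysis, C27F would have to be only partly impaired or have an unusual change in substrate preference, and nothing here suggests either.

The mutant might also accumulate to a different level, which an anti-FLAG blot will show. However, more or less of an inactive protein still hydrolyses essentially nothing. Abundance would matter if the protein raised dihydrosphingosine by some non-catalytic route, but here the whole increase comes from hydrolysis.

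The host's own ceramidases and de novo synthesis supply a baseline in all three groups, and all receive the same galactose induction. C27F should add nothing appreciable to that baseline.

With empty vector set to 1 in dihydrosphingosine per total phosphate, I expect the normal enzyme at about 2, with the gap between it and the mutant representing the catalytic gain. The C27F cultures should fall at about 1, level with empty vector within the scatter among transformants.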